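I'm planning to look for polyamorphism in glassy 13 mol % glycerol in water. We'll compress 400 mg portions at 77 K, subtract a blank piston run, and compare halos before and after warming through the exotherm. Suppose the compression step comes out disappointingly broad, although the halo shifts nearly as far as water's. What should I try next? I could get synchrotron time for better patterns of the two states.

One would usually blame the apparatus's own deformation for distorting the step, but your blank accounts for that. More important is that your evidence, even with better patterns, rests on how far the structure moves. A glass can travel that distance by converting between two forms, or by steadily losing its compaction once it is warm enough to rearrange. Measuring the two ends more precisely won't separate these.

Your composition lies within the estimated 10–15 mol % range where glycerol solutions lose polyamorphism. In LiCl solutions, a broad step, an exotherm and a water-sized shift can all accompany apparent relaxation, probably because mobility sets in near water's transition temperature. You might likewise claim a transition too readily. For glycerol that is only a suspicion, and results differ among labs, so it needs testing.

I would turn next to the glass transitions. Prepare a series from pure water to a concentrated reference, and pressure-anneal each. One route to try is 175 K at 1.9 GPa, decompression at 140 K to 0.15 GPa, then quenching. Scan just beyond the first exotherm without crystallizing, anneal, cool and rescan. Start with 30 minutes near 128 K for that anneal, adjusting for glycerol.

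Look for the composition at which the dense glass loses its separate, lower transition, since a large rescan step is inconclusive alone. Spend the beam time on patterns every 2 K. If your sample drifts smoothly and shows one reference-like transition in both scans, describe it as relaxing continuously.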